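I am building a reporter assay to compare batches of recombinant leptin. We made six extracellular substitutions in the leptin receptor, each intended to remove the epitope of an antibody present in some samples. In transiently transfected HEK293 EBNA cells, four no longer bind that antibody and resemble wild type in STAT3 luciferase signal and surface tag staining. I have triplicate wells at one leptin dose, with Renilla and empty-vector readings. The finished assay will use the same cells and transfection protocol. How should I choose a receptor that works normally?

Choose it from its performance in the cells you already have. A normal result in a production line is doubtful when it stands in for another cell type, such as a patient's tissue, because the line may fold a marginal receptor that would fail there. Your receptor will do its job in the very cells in which you tested it. Any help they give will also be there in routine use, so a second host would not change your choice.

1. Divide firefly by Renilla luciferase for each well to correct for transfection efficiency.
2. Calculate (variant − empty vector)/(wild type − empty vector) from the corrected readings. Keep the candidates that fall within the spread of wild-type replicates.
3. Titrate receptor DNA and choose an amount below saturation, where the signal is strong and the unstimulated background is low.
4. Serum-starve the cells and run a full leptin dilution series for each candidate. Put wild type, empty vector and unstimulated wells on every plate. A single high dose can hide a loss of sensitivity.
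5. Fit a four-parameter logistic curve, then compare baseline, maximum response and EC50. Decide beforehand how much departure from wild type your batch comparisons can tolerate.
6. Repeat with independent transfections on at least three days, checking surface staining each time. Triplicate wells on one plate do not show how much the assay varies between days.
7. Run the curves with and without the highest antibody concentration expected in your samples, and confirm that they overlap.

Take the variant that is unaffected by the antibody and gives the most reproducible curve over your working range. Record it as performing like wild type in this HEK293 EBNA assay, fix the protocol, and include a reference batch of leptin on every future plate.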